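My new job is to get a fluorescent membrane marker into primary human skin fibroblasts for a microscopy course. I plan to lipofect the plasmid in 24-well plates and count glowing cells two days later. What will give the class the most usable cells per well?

Survival could be my limit. In sensitive cancer lines such as HeLa, lipofection can kill over half the cells, much of that by apoptosis, and the caspase inhibitor Q-VD-OPh rescues many. Primary cells call for a check. I'll give triplicate wells 100 µM inhibitor or matched DMSO, starting 20 minutes before the complexes and continuing for 48 hours. Attached cells alone can conceal losses, so I'll pool them with floaters and calculate total cells × viable fraction × positive fraction among viable cells. I'll adopt the inhibitor if that yield rises, and otherwise reduce DNA or lipid.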